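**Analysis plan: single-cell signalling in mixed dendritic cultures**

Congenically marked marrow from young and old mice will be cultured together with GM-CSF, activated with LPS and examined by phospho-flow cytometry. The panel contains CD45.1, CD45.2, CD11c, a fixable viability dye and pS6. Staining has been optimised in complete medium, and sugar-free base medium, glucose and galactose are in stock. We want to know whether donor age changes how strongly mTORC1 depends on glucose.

The primary contrast will be 10 mM glucose against reduced glucose with no substitute sugar. Galactose cannot stand in for deprivation, because it sustains enough respiration in these cells to leave AMPK off and mTORC1 on. Both age groups could then appear indifferent to glucose, however many events we collected.

After 8 hours of LPS in normal medium, cultures will be washed into 10, 4, 2, 0.5 or 0 mM glucose with dialysed serum and fixed about 20 hours later. Control wells will receive 20 nM rapamycin in full glucose. A 10 mM galactose arm will be reported separately as glycolytic restriction.

For each donor, we will take median pS6 fluorescence in live CD11c-positive singlets and calculate retained activity as (test − rapamycin) / (10 mM glucose − rapamycin). Ages will be compared across the titration, paired by culture.

The expected pattern comes from qualitative blots and may differ with age. We will therefore blot sister wells to check that pACC rises and pS6K falls in low glucose, while both hold steady in galactose.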